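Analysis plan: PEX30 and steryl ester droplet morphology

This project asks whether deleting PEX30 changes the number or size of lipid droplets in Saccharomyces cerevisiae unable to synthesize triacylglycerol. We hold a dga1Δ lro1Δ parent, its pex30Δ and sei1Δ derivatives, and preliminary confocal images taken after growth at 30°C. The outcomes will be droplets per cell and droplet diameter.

Cells storing only steryl esters have few, small droplets at 30°C, leaving even seipin mutants with a weak phenotype. Our preliminary images therefore cannot exclude a defect. **The primary comparison will use cultures grown at 37°C for 24 hours**, which increases ester content and droplet abundance and accentuates the seipin phenotype.

Three biological replicates per strain will start at OD600 0.1 in inositol-free synthetic medium (2% glucose, 200 rpm), with parallel 30°C cultures. All must reach stationary phase and remain viable.

From confocal stacks stained with 1 µg/mL BODIPY 493/503, we will obtain about 1,500 diameters per genotype and counts from at least 100 cells, including zeros. Because means can hide opposing size changes, we will compare distributions in 0.05 µm bins, assessing Gaussian against log-normal fits by Akaike's information criterion.

A null result will be reported only if warming increases parental droplet counts and sei1Δ is distinctly abnormal. We will note that improved detection is unproven beyond the seipin complex, and that heat also alters membrane lipids.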